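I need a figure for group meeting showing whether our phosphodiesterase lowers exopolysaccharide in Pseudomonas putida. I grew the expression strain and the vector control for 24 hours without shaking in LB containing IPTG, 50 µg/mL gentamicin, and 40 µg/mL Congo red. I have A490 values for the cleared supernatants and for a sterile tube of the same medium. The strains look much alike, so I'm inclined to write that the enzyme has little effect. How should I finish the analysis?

Writing "little effect" now would treat all the missing dye as bound to polysaccharide, when gentamicin may have precipitated much of it. Both kinds of dye end up in the pellet, and a real reduction in matrix could be hidden. Your sterile tube cannot reliably correct for this. Cells may change the amount precipitated, and no calculation restores the soluble dye that was lost.

The precipitation has been observed but not quantified. However, your medium holds roughly 100 µM of a multiply charged cation and 60 µM of anionic dye, enough in principle to pair with all of it. I would rerun the experiment as follows.

1. Keep gentamicin in the overnights only. Harvest those cells and take them up in fresh LB without antibiotic.
2. Start each strain at OD600 0.05 in LB with IPTG and 40 µg/mL Congo red, leaving gentamicin out.
3. Add two controls, also free of gentamicin: sterile dye medium, and each strain grown with IPTG but no dye.
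4. Let all tubes stand together for 24 hours. Break up surface films, spin at 14,000 × g for five minutes, and measure supernatant A490 against plain LB.
5. Compute percent bound as 100 × [1 − (S − B)/C], using the sample for S, its dye-free counterpart for B, and sterile dye medium for C. Express this per unit biomass if growth is unequal.
6. In parallel, incubate and spin sterile dye medium alone, with IPTG, and with gentamicin as a separate diagnostic. Red sediment or lower absorbance reveals interference. The medium you use for the assay must show neither.
7. Plate dispersed final cultures on gentamicin agar and plain agar, and divide the first count by the second. If retention is poor or differs between strains, shorten the run, integrate the gene, or switch to a marker whose antibiotic passes step 6.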